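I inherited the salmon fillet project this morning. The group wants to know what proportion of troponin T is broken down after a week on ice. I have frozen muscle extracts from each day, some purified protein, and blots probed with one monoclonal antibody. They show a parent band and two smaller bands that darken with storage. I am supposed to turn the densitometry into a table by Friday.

My first impulse is to divide the lower bands by the lane total. But that assumes a molecule of each form gives equal signal. All three evidently bind the antibody, yet that tells me nothing about how efficiently each is detected. I know of only limited, qualitative evidence for such differences, so I cannot borrow a correction.

I need to see the same fragments without an antibody. I will digest the purified protein across tenfold protease steps and use mass spectrometry to check that the products match those in fillets. Then I will stain one dilution series with Coomassie and blot its twin. Within the linear ranges, stain divided by sequence mass approximates moles, and blot signal divided by moles gives each form's response, r.

Adding digest to boiled muscle extract will show whether those responses hold and how much of each fragment I could overlook. Once a fresh digest confirms the calculation, I can tabulate 100 × (I/r)/Σ(I/r) from my intensities, I.

If Friday comes first, I will show each band's own change over time and leave out the percentage degraded.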